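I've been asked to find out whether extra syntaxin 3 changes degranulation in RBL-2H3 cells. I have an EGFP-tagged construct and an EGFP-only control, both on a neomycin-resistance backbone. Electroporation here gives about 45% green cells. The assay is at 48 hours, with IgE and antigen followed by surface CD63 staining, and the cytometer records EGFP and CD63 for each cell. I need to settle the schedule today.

With fewer than half the cells expressing, do I need to enrich? That matters when the readout pools a whole well, as β-hexosaminidase release does. Untransfected cells contribute their own secretion and shrink the apparent effect. In that case I would consider 0.6 mg/ml G418 from 24 to 48 hours, which can bring this line close to 90% positive.

Here, though, each CD63 value comes with that cell's EGFP value. I can exclude the negative cells with a gate, so they never enter my average. Selection would add a drug exposure to solve a problem I don't have. I'll run the ordinary protocol.

1. I'll electroporate the two plasmids in parallel, along with a mock sample to define background fluorescence.
2. I'll grow the cells in normal complete medium and add IgE the evening before the assay.
3. At 48 hours, I'll wash off unbound IgE and give each culture either antigen or buffer. The buffer samples will show whether the construct changes resting CD63.
4. I'll stop the response on ice, harvest gently, and stain without permeabilizing, using a CD63 antibody and viability dye that are well separated from EGFP. Single-color controls will set compensation.
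5. I'll gate on live single cells and then on EGFP, collecting a little over twice as many live events as I need green ones.
6. I'll compare the antigen-induced rise in CD63 between green syntaxin 3 cells and green control cells, reporting both median intensity and percentage positive.
7. I'll repeat this with independent electroporations and treat those as my replicates.

The nongreen cells are actually worth keeping. They meet the same antigen and antibody as their green neighbors, so they will help me spot a sample that was poorly stimulated or stained. I'll book the cytometer for two days after the pulse.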